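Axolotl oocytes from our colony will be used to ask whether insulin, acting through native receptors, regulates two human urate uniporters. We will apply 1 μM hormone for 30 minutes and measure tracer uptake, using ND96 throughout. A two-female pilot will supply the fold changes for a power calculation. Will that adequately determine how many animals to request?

Review: The calculation treats effect size as fixed, although the effect is relayed by host machinery whose responsiveness may vary with the bath. A pilot in an unfavourable solution can make a large response seem impractically small.

In Xenopus oocytes, ND96's 2 mM K⁺ can hide severalfold insulin stimulation and reorder isoforms, probably through diminished signalling. I can only suspect this in axolotls, but it would inflate your animal request.

Settle it within the pilot. Treat and assay half of each female's oocytes with NaCl replacing the KCl, giving both buffers untreated and water-injected controls. If K⁺ matters here, its removal should enlarge the response. It may also move the two baselines unequally, so examine absolute increments together with fold changes. If the gain is real, adopt K⁺-free medium and calculate animal numbers from that arm.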